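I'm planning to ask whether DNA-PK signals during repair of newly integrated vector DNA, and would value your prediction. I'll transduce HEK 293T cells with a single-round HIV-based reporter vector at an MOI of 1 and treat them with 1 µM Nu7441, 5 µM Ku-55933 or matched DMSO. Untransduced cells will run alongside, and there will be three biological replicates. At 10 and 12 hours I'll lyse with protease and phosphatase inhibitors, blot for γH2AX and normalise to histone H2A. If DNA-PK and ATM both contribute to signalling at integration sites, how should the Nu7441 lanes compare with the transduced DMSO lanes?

γH2AX is H2AX phosphorylated on serine 139, and both ATM and DNA-PK can make it. Once activated at a chromosomal lesion, they can spread the mark over hundreds of kilobases or more, which is how a few lesions become visible. Your blot sums that signal across the culture, H2A corrects for loading, and the untransduced lanes show the background. The part of interest is the rise above that background, and 10 to 12 hours is a reasonable window for early integration events.

I do wonder about unintegrated linear vector DNA, because its ends can bind Ku and recruit DNA-PK. Could that supply most of the signal? The mark needs histones to sit on, and a vector of roughly 10 kb holds only about 50 nucleosomes, even when fully loaded, with H2AX in a minority of them. A chromosomal domain offers thousands. At an MOI of 1, I'd expect only a few unintegrated copies per cell, whereas it would take roughly tens to a hundred to match one such domain. Widespread phosphorylation of chromosomes triggered by free ends also seems unlikely with so few copies. So I wouldn't expect them to dominate.

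If both kinases contribute, then, **the Nu7441 lanes should show less γH2AX relative to H2A than the transduced DMSO lanes.** At 1 µM, Nu7441 should substantially inhibit DNA-PK while leaving ATM largely active. I'd expect a partial reduction towards the untransduced level, although it could come close to that baseline if the two kinases depend on each other. Ku-55933 should lower the signal as well.

With only about one integration per cell, the rise in the DMSO lanes will probably be modest, so compare the normalised values across your three replicates. The difference should be clearest at whichever time shows more induction, probably 12 hours, as more copies will have integrated by then.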